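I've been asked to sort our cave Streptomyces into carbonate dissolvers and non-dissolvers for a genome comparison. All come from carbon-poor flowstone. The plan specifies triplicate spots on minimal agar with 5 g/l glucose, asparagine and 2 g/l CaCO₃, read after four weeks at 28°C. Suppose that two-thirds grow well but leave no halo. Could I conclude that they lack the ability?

I would be drawing a general negative from a single generous environment. When a test leaves out the stress under which a trait appears, the trait looks absent. I remember that an RNA-sensing pathway in HeLa cells hardly kills by itself, but becomes deadly when protein synthesis stops. Anyone studying only thriving cells would underrate it.

My thriving cells would be cave organisms given plenty of sugar. That resemblance can't tell me what sugar does, but the answer is known for this system: glucose suppresses clearing in many strains on minimal medium, even though it helps on dilute nutrient agar. The reason is unknown. My non-dissolver group could therefore consist largely of dissolvers, and I might reject relevant genes because both groups carry them.

So I could conclude only that those strains don't clear this medium. Before assigning groups, I'll spot everything on minimal agar with 2 g/l CaCO₃ and no added sugar, alongside the planned glucose plates and uninoculated controls. At four weeks I'll record growth and clearing separately. A halo on either medium will count as dissolution, and I'll label the rest "no detectable dissolution on minimal agar with or without glucose".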